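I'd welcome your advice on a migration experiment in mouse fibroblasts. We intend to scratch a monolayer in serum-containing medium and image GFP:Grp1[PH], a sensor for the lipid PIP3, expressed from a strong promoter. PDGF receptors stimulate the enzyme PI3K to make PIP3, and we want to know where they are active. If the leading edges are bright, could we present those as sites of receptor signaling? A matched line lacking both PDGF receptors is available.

Bring in the receptor-deficient line before making that claim. In early Drosophila embryos, the same sensor at high levels is enriched at both poles even without Torso, a receptor that stimulates PIP3 production there. I can't tell you that fibroblasts behave alike, but if they do, you would be assigning receptor activity to edges that glow regardless.

1. Image a few parental and receptor-deficient cells with similar sensor levels, at identical settings and times after scratching. If the deficient cells form edges without enrichment, keep your assay.
2. If their edges remain bright, add a red membrane marker and measure the green-to-red ratio before and after a PI3K inhibitor. A falling ratio suggests real PIP3 made without those receptors.
3. If red is as concentrated at the edge as green, use that ratio for all comparisons, since folded membrane brightens both.
4. If neither happens, try a weaker promoter or another PIP3 sensor, and repeat the first step.

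Run this pilot first, and describe as receptor-dependent only the enrichment that is lost with the receptors.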